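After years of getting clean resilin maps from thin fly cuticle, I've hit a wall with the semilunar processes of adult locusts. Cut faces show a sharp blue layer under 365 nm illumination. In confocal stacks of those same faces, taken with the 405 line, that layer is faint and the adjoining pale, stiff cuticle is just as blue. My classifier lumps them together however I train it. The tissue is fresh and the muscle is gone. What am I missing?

You're most likely missing UV excitation. Resilin's cross-links absorb best near 320 nm and still respond at 365 nm, but only weakly at 405 nm, where ordinary cuticle also fluoresces blue. Thin fly cuticle can give enough contrast anyway, but thick locust cuticle adds much more background. Your classifier can't learn a difference that the images don't contain.

I'd map the cut faces in wide-field at 365 nm, collecting roughly 420 to 470 nm at a fixed exposure. Keep them wet in buffer at about pH 8. To confirm the cause, image the same face on that camera with 405 nm excitation, and the boundary should fade. If it doesn't, check that your confocal's blue band starts near 415 nm and excludes green.

For three dimensions, use serial cut faces or a confocal with a 355 nm laser. On your current instrument, try staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Image the dye at 488 nm (collecting 520 to 580 nm) and cuticle at 405 nm (410 to 465 nm). It marks froghopper and planthopper resilin but isn't specific and may not work in locusts, so check against UV photographs taken beforehand and an unstained control. Otherwise, add 488 and 561 nm autofluorescence channels and train on channel ratios, using registered UV images as labels. Test that on animals left out of training.

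Before calling the layer resilin, check on unstained tissue that it dims at about pH 2 and recovers at pH 8. Allow time for the buffers to penetrate, which is much quicker in a thin slice.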